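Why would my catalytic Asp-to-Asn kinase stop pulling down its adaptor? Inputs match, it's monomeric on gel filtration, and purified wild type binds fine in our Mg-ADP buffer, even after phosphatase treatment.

My best bet is that the adaptor recognises the nucleotide-bound conformation, and your mutant either binds Mg-ADP poorly or can't adopt that shape. Even in a folded kinase, Asp-to-Asn can weaken nucleotide binding, at either the magnesium-binding DFG or the HRD aspartate. This varies between kinases, so check yours. Lost autophosphorylation is unlikely, provided the phosphatase treatment was complete.

Repeat the wild-type pull-down with and without Mg-ADP, and compare both proteins by DSF or thermophoresis with 10 mM magnesium. Titrate ADP and ATP twofold from 5 mM, since weak binders can still shift at one high concentration. If wild type needs ADP and the mutant binds it weakly, try rescuing binding with 5 mM ADP and 10 mM magnesium.

If nucleotide makes no difference, suspect an altered docking surface or activation loop. Before concluding that binding requires catalysis, test other inactive substitutions, favouring whichever measures closest to wild-type nucleotide affinity.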